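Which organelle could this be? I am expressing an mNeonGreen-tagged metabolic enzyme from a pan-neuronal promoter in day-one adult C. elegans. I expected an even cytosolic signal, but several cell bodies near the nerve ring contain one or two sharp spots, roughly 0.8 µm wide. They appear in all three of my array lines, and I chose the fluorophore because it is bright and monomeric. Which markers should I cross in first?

Test the tag before choosing markers. Although monomeric in vitro, unfused mNeonGreen can make mostly immobile spots of that size in worm neuronal somata. They are strongest with overexpression but persist at single copy, so injecting less DNA or switching termini cannot clear your construct. Image mNeonGreen alone at the same level, promoter and age in those neurons. Also remake the fusion at similar, preferably native, expression with mEYFP carrying A206K, a tag that remains diffuse. Skip mCherry, which aggregates too. The evidence is limited, so yours could be genuine. Pursue markers if both fusions show spots and the tag-only control does not.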